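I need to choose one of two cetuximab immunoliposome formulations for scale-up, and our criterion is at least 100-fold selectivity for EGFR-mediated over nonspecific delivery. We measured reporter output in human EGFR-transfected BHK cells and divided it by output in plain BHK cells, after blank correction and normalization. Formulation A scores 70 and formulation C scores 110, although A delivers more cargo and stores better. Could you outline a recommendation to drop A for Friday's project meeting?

Keep A in contention until you have checked the denominator of those scores. BHK cells are hamster cells, and cetuximab may engage their endogenous EGFR despite missing mouse EGFR. A contribution of around one percent of the transfectant's signal would hold your ratio near 100, however clean the formulation was.

Retest each formulation in both lines with vehicle, liposomes alone, and liposomes plus free cetuximab. Begin blocking an hour early at about 80 µg/mL, keep the antibody present, and titrate to a plateau. An isotype competitor should not inhibit, and blocked readings should approach those of irrelevant-antibody liposomes.

Using normalized, blank-corrected values from the transfectant, calculate (unblocked − blocked)/blocked. This is the ratio your criterion asks for. If the blocked value is too low to quantify, report a lower bound. Then see whether blocking also lowers the plain BHK signal, which would suggest your original scores counted targeted delivery as background.

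The hamster explanation is not genetically established, and liposomal background may be mostly nonspecific, so the ranking could hold. On Friday, recommend choosing on the new ratios.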